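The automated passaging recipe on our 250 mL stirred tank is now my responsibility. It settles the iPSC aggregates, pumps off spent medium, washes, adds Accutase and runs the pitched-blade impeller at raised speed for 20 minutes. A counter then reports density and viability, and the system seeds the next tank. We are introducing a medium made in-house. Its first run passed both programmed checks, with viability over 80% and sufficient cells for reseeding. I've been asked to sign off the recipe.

A viability percentage includes only cells that arrive at the counter. Anything lysed in the tank or held back in released DNA drops out of both numerator and denominator. Since reseeding takes only a small part of the harvest, both programmed checks could pass with more than half the culture gone. I need an independent estimate of what the tank contained.

I'll add a pause ahead of settling, first in an expendable run paired with our purchased medium. At a speed that lifts all the aggregates, I'll clear the sample line, take 3 mL and record the tank's remaining volume. After pelleting, the sample will sit in 1 mL Accutase at 37°C for the same 20 minutes the recipe uses. I'll flick it every five minutes and leave trituration until last. Triplicate counts, averaged and divided by three, give the pre-harvest density.

Then the program can continue while I watch through the wall. I want even turbidity, and I'll log strands, lingering aggregates or clear-looking liquid. The batch record gains this line:

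Harvest efficiency (%) = 100 × (final cells/mL × final suspension volume) / (pre-harvest cells/mL × remaining tank volume).

Replicate runs in purchased medium will supply the alarm limit, and any miss gets investigated regardless of viability.

If the tube gives many more cells per milliliter of culture, I'll look at the impeller setting before the timer. Digestion lasted equally long, and a speed tolerated in one medium may be damaging after growth in another. Extending the mix to clear clumps could worsen that. My candidates would be lower speed, gentle dissociation outside the tank, and several Pluronic doses during expansion. The evidence for shear is indirect and these options are untried here, so each needs its own efficiency measurement.

We'll keep buying medium until the final recipe sustains efficiency, fold expansion and morphology for at least three tank-to-tank transfers, with no flattening of log cumulative expansion over time. Then I'll sign.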